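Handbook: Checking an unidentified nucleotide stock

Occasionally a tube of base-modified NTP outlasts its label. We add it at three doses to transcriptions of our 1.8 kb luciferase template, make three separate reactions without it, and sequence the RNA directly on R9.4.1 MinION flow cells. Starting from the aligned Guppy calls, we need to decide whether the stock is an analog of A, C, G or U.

1. Plot overall mismatches against dose only to see whether the stock has an effect. Splitting those totals by base can mislead, since error-prone U may climb fastest even with a cytidine analog.
2. Compute mismatches / (matches + mismatches) at each position, and subtract the same position's average in the plain reactions. This is the essential correction. Subtracting one transcript-wide baseline would leave the excess at U intact.
3. Set minimum coverage and a noise threshold from disagreement among the plain reactions, so that unstable sites cannot dominate.
4. Rank the corrected positions and tally reference bases in the top and bottom 5%, about 90 sites each. The likely parent base is enriched at the top relative to both the bottom and the full template.
5. Change the cutoff, then compare plain reactions with each other. Real enrichment should survive the first check and vanish in the second.
6. Record the parent base as provisional, with its chemistry unknown. The supporting evidence is narrow, and 2′-O-methyl analogs can give wrong answers, so run a known analog for comparison.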